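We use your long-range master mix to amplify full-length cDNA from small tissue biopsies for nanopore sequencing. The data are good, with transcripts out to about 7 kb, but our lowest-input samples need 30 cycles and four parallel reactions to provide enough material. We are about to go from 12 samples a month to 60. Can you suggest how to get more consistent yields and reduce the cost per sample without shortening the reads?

Your read lengths suggest the chemistry is working well, so the best saving is probably replacing four reactions with one or two. I would test these changes on a low-input and a typical sample:

1. Check how much you need. About 200 fmol of 2 kb cDNA is only 260 ng, and barcoded samples share the final loading requirement.
2. Clean the cDNA with 0.8× beads before PCR. This removes competing oligos and lets you put the whole sample into one 50 µL reaction.
3. Set cycles by qPCR on a small aliquot, stopping before the plateau and adjusting for input. Group samples into two or three cycle bands for consistent yields.
4. If short products consume the reaction, use matching adapter ends and a single primer, unless your kit already does. This suppresses dimers and favours longer cDNA. If they persist, try ten-cycle rounds, cleaning with 1.0× beads and moving a third into fresh mix each time. This can raise yield while keeping long products, but it adds handling and the benefit for cDNA is uncertain, so check transcript proportions too.
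5. Process batches of 12–24 with a shared reference RNA and a blank, then pool by molarity to the depth you need.

Keep your present extension time and master mix concentration, since cutting either risks losing long transcripts. For better-yielding samples, try 25 µL reactions.

Before switching, compare read lengths, the proportion of full-length reads and genes detected at equal depth. If the weakest samples still fall short, improve RNA recovery and reverse transcription, because extra cycles mostly add duplicates.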